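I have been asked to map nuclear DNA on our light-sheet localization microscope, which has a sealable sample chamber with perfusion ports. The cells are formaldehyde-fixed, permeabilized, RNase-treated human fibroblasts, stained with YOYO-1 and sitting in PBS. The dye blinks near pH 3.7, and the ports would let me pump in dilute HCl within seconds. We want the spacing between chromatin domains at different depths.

Fixed nuclei can lose roughly 40% of their volume within ten minutes of sudden acidification, even in nearly salt-free water, where I would expect swelling. Pumping in acid would therefore shorten my spacings, whatever the optics. Reaching that pH slowly distorts much less and improves localization data. I will seal the chamber with fresh PBS containing 10% glucose, 0.5 mg/ml glucose oxidase and 40 µg/ml catalase, then allow three to five hours for gluconic acid to accumulate. Since our chamber may behave differently, I will follow pH in a duplicate and record near 3.7.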